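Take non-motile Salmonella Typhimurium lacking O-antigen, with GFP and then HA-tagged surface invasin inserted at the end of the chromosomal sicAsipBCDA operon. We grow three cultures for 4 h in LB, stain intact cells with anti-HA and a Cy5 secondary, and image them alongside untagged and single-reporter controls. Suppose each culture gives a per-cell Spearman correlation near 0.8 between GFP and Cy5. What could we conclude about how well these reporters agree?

We first ask whether anything besides shared expression could make the signals rise together. GFP and Cy5 are spectrally well separated, and our single-reporter and untagged controls let us check for bleed-through and background. Without O-antigen, the tag should be accessible to antibody, and because both genes sit on one transcript, we have good reason to expect them to covary.

This operon is normally on in only some cells, so we might wonder whether the correlation merely reflects two clouds of points. That split will contribute, but identifying the same cells as on or off is part of the agreement we want. Moreover, two perfectly separated groups with no correlation inside either give a Spearman coefficient of at most about 0.75. We would also expect some scatter, since GFP must mature while invasin must be exported and stained.

We can therefore conclude that the reporters agree well and reproducibly under these conditions. Surface HA staining ranks cells by sicA operon expression much as GFP does, although the intensities need not be proportional.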